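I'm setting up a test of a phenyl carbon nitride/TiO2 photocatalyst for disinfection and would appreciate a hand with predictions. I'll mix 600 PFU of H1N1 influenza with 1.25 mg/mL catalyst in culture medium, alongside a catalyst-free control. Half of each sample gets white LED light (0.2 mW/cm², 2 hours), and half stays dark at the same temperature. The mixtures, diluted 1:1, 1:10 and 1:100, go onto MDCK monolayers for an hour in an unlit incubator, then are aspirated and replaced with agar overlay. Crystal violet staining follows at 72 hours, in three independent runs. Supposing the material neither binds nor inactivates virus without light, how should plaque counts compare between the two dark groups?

If the material neither binds nor inactivates virus in the dark, both groups deliver the same infectious dose. A difference would then have to come from carried-over catalyst harming the MDCK cells. The highest exposure is roughly 0.6 mg/mL, taking 1:1 as a twofold dilution, and it lasts only an hour before aspiration. Carbon nitride and TiO2 are poorly soluble and have low acute toxicity without light, and an unlit incubator gives any settled particles no way to generate photochemical oxidants. The other dilutions carry only 0.125 and 0.0125 mg/mL. Damage sufficient to change plaque counts is therefore unlikely.

Counts should fall in proportion to dilution in both groups. The 1:1 and 1:10 wells will be the most informative, while the 1:100 wells will have a few plaques at most. Sampling scatter is roughly the square root of the count, or about ±5 on 30 plaques.

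Expect the dark catalyst and dark catalyst-free groups to give essentially the same plaque counts at each dilution across your three runs.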